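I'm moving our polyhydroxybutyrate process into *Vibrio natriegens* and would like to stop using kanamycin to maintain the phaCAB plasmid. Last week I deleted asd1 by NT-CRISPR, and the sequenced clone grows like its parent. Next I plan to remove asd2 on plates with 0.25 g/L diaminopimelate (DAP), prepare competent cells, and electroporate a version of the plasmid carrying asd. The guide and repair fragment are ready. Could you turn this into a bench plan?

The important change is to move your electroporation ahead of the asd2 deletion. As written, your plan will probably stall with no double mutants. Supplying DAP does not seem to compensate for losing its synthesis in *V. natriegens*, and adding further amino acids is unlikely to help. Last week's clone is healthy because Asd2 still provides for its cell wall.

1. Treat asd2 as essential from now on. The species has two active Asd enzymes, and this is your last.
2. Add asd1 with a constitutive promoter to the phaCAB plasmid. It is sufficient for growth by itself. Check that the construct contains neither your asd2 guide target nor the arms of your repair fragment, and that its origin and marker are compatible with the NT-CRISPR plasmid.
3. Electroporate it into your Δasd1 clone, using kanamycin for now. Make a second strain with the corresponding vector lacking asd1.
4. Run the asd2 edit in both, selecting for the resident vector and the editing plasmid. Use your usual salty medium for the complemented strain, and add DAP for the control. Success in the first alone tells you that chemical rescue is the likely obstacle.
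5. Genotype with primers beyond the repair arms, sequence the products, and confirm that both chromosomal genes are absent. Skip patching for a DAP requirement, which the plasmid will mask.
6. Cure the editing plasmid and passage without antibiotics for the generations spanned by your seed train and fermentation. Plate nonselectively and score colonies for the phaCAB plasmid.

If you expect to change production constructs, use a curable asd1 helper in step 2, and always establish the incoming plasmid before evicting it.

My caution comes from limited construction failures in one background. Weak DAP import is only the suspected reason, and I am recommending a general essential-gene technique that step 4 will test in your hands.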